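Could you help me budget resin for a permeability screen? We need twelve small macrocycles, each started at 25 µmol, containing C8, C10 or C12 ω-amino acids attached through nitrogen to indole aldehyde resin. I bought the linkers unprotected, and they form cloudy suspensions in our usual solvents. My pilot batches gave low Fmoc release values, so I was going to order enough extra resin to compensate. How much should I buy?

Fmoc loading reflects how well the attachment worked, so improve that before ordering. These linkers can undergo reductive amination unprotected in 3:2 acetic acid/methanol, where abundant 3 Å sieves give around triple the loading of trimethyl orthoformate. Choosing the seemingly acid-friendly orthoformate could therefore triple your resin bill.

1. Combine 150 mg of resin, 5 g of sieves and 5 mL of anhydrous methanol with 20 equivalents of linker dissolved in 7.5 mL of glacial acetic acid. Shake for 18 hours at 37 °C.
2. Separate the suspension from the sieves, then stir it with NaBH3CN (30 equivalents in 2.5 mL of anhydrous methanol) for 18 hours at room temperature. Vent hydrogen and any HCN in a hood, and segregate cyanide waste.
3. Wash, dry and Fmoc-protect the resin, then assay a dry sample with piperidine. In a 1 cm cell, mmol/g equals A301 × mL × dilution / (7.8 × mg).
4. Divide 0.025 mmol by that value to get grams per macrocycle.

The advantage is not well established across chain lengths, so base your order on each linker's own measurement.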